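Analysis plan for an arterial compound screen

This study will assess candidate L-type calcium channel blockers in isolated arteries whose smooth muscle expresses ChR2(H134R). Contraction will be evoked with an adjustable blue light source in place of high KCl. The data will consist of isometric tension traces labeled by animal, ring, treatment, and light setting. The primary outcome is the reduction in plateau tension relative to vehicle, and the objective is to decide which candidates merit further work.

No candidate will be scored until we have identified an intensity at which saturating L-type block abolishes contraction. Choosing the largest signal would produce false negatives, because brightly lit arteries contract almost fully despite block. The likely cause is calcium entry through ChR2, although the evidence for that is pharmacological.

**Calibration data.** We will measure 470 nm irradiance where the tissue sits and ensure stable output down to 0.01 mW/mm², filtering the beam if necessary. Plateau tension will be read after about seven minutes of continuous exposure at intensities from 0.01 to 7 mW/mm², concentrated below 0.2. The series will be repeated with 1 µM nifedipine, whose effectiveness will be established by near-complete loss of KCl contraction.

**Intensity limit.** Each curve will be fitted separately to T = Tmax/[1 + (EL50/I)^s], with I denoting intensity, EL50 the half-maximal intensity, and s the slope. We will compute the blockable fraction, 1 − T(nifedipine)/T(control), across the range. The upper limit will be the highest intensity at which this fraction is at least 95%. Screening will take place below that limit, and a stable response of roughly one third of maximum will be acceptable.

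**Intracellular pH.** ChR2 conducts protons, and sustained bright illumination can alkalinize cells. Any setting above 0.1 mW/mm² will require verification of stable pH in expressing cells. Tissue lacking ChR2 cannot test for either the pH shift or the calcium bypass.

**Run acceptance.** Candidates will be tested on fresh rings with vehicle and nifedipine controls. Substantial contraction in nifedipine will invalidate the run, which will be repeated under dimmer light.

**Interpretation.** Inhibition will be reported as 1 − T(candidate)/T(vehicle). Compounds will be checked for light stability before being called inactive. Hits will require calcium current recordings, since drugs aimed at TMEM16A, TRPM channels, or IP3 receptors can also suppress the response. The guide intensities come from aorta of a single line, so calibration will be repeated whenever the vessel type, line, or rig changes.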